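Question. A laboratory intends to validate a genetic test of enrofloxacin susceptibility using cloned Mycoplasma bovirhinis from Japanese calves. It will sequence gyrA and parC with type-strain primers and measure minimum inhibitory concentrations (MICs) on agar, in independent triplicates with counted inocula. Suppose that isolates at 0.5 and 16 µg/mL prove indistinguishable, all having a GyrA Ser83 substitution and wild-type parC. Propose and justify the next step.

Model answer. An overly heavy inoculum is the familiar explanation for a surprising MIC, but counted inocula make it an unlikely source of this gap.

More significant is that a detector designed for one reference is being applied to natural variants. Recognition requires a particular feature, so versions without it contribute nothing, however abundant they are. A comparable error arises when RNA–DNA hybrids are defined by their destruction with RNase H. Those beside a tightly folded DNA strand can persist, probably because of its stability, and are left out of the total.

Here, recognition means primer annealing, and the excluded version would be a divergent gene. A wild-type trace describes only the copy amplified. Taking it for the whole genome would undercall low susceptibility, or lead the laboratory to abandon a workable test.

The leading candidate is parC′, a homolog present in most Japanese isolates examined and frequently the only one altered at Ser80. The laboratory should locate it in field genomes, sequencing a high-MIC isolate if necessary, and design separate gyrA, parC and parC′ reactions. Both homolog products should span codons 67–87 in Escherichia coli numbering. It should retest every isolate, predict low susceptibility from a GyrA Ser83 change plus a Ser80 change in either homolog, and check whether this separates the two MIC groups.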